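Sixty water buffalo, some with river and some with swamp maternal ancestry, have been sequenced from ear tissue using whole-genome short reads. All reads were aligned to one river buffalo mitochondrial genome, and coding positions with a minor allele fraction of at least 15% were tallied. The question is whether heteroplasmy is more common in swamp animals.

Remap each buffalo to a reference from its own maternal lineage before comparing tallies. To see why, suppose a site retains M mitochondrial reads and N differing reads from nuclear copies. The apparent minor fraction is N/(M+N). If a distant reference loses true reads, M shrinks and the fraction can cross 15%. Deeper sequencing scales both terms, and strict mapping quality restores nothing. This mechanism is untested, but expect inflated swamp counts on a river reference. Check by mapping both groups to both references: bias makes each look worse on the other's.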